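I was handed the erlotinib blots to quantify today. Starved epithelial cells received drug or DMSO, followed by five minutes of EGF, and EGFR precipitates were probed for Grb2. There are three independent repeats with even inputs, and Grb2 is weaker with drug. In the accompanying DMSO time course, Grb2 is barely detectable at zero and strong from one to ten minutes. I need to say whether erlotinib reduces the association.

I will divide Grb2 by precipitated EGFR and compare drug with DMSO within each repeat. That comparison can mislead when a stimulus breaks up a resting complex, because an inhibitor that prevents the breakup leaves extra partner bound. Here the time course shows that EGF builds the complex from almost nothing, so there is no stimulus-driven release to block. The ordinary reading applies. If the normalized decrease holds across repeats, I will report that erlotinib reduces Grb2 association with EGFR after EGF, giving the mean and spread.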